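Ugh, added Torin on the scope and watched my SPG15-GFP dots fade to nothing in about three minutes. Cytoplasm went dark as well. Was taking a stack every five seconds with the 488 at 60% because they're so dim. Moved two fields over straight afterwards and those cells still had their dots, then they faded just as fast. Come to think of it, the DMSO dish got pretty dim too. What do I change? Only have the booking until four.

That's photobleaching. The neighbouring cells had Torin too and kept their dots until you imaged them.

Drop the 488 to 5 to 10%, and recover signal with 2x2 binning and 200 to 300 ms exposures, or a wider pinhole and more gain on a point scanner. Take three to five planes every two to three minutes, and focus in transmitted light.

Test on a fresh DMSO field with 20 quick stacks. If the dots hold, take a baseline on a fresh dish, add Torin and follow for 30 to 60 minutes, with matching DMSO settings.

If they still fade or time is tight, take single stacks of untouched fields in both existing dishes, noting time since addition. That still gets you a comparison by four.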